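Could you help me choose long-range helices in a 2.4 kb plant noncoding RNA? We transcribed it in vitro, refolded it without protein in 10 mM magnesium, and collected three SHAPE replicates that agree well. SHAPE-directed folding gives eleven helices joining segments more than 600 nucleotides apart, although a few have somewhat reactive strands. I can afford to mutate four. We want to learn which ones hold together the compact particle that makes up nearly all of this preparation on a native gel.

Choose from your SHAPE-directed model, favoring probable helices with unreactive strands.

That approach can fail when you want pairings that act transiently or with proteins in cells. Those may be open in refolded RNA, so the restraints penalize them, and you would also need candidates from a fold without SHAPE. Your compact particle, however, is the dominant form in the very preparation you probed. Reactivity is therefore relevant evidence against a helix.

First, confirm that you folded the full sequence with no maximum pairing distance. Rank the eleven helices by pairing probability, and take the best four whose strands are both unreactive across replicates. Tolerate some reactivity at helix ends, which often fray.

For each helix, make two mutants that each disrupt one strand, plus a double mutant that restores complementarity. Refold them exactly as before and run them beside wild type on your native gel. Loss of compaction in both singles, with recovery in the double, supports that helix's role in holding the particle together.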